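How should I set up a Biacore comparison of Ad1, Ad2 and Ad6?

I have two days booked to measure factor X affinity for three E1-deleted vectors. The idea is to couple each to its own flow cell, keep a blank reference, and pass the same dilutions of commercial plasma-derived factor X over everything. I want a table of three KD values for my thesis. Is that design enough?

Add an inhibitor-treated arm and a mock arm on every type. Factor X (FX) sold as a plasma product can contain a little protease activity, and it can upset SPR on some immobilized adenoviruses. Identical injections could therefore give you a difference that isn't one of affinity.

Your vectors belong to species C, where the warning originated, but it was only a passing observation with one vendor's protein. I can't tell you which types suffer or which way the numbers move. Cleavage by factor Xa might explain it, but so might a different protease or clumped or damaged FX.

Before your booking, give part of the FX 30 minutes on ice with GGACK at 125 µM final to inactivate Xa irreversibly. Take a second part through the same handling without GGACK. Keeping them apart, dialyze both, plus your vectors, at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂ (pH 7.4). Base your FX dilutions on the absorbance at 280 nm afterward.

Use a new CM5 chip for each arm, with around 300–5,000 RU of particles per cell. Your running buffer is the same solution plus 0.1% BSA and 0.05% polysorbate 20. Flow four concentrations at 50 µL/min, including a duplicate of one. Strip for 2 minutes with buffer containing 3 mM EDTA instead of the two metals, and re-equilibrate for 1 minute. Double-reference, run a global 1:1 fit, and leave the table blank wherever the model misses.

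Don't assume the treated arm is right, because neither its benefit nor its harmlessness to binding has been established. Overlay the repeats and the arms for each type. If all are stable and match, fill in your table. If the arms are stable but different, mark that KD as unsettled. If both are erratic, look into surviving protease, aggregation and the chip first. If only the GGACK arm is sound, take all three values from treated FX and rerun anything compared without it.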